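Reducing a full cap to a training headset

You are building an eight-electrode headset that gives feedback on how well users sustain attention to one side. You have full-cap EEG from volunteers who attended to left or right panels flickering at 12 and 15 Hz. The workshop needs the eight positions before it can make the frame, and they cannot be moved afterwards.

Locate the attention difference before committing to positions. The largest flicker signals usually lie opposite each panel, but the change with attention can lie on the panel's own side. A headset built around pooled peaks could record strong signals and still give poor feedback. This displacement is not universal, so check your own recordings.

1. Skip the first half second, detrend, and Fourier transform segments lasting whole seconds. Calculate |mean(F)|² from the trials' complex coefficients at each tag.

2. Form each volunteer's attended-minus-unattended map for each panel.

3. Across all channels, sum neighbouring paired t-values that share a sign and pass p < .05, allowing clusters to cross the midline.

4. Randomly reverse whole maps' signs at least 1,000 times, storing the largest absolute sum. Keep clusters beyond the 97.5th percentile, which allows for two tags.

5. Choose positions within those clusters, noting which frequency to read at each. Confirm that the 12 Hz difference is narrow, since spontaneous alpha also shifts with attention.

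6. Estimate performance by repeating the selection without each volunteer and testing on that person.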